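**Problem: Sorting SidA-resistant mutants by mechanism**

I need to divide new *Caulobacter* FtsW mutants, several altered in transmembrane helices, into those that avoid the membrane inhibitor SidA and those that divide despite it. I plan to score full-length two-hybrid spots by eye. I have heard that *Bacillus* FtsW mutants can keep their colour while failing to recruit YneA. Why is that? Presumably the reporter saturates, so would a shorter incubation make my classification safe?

Matching colour can conceal weakened binding. FtsW V204F and P206L associate less well with YneA's transmembrane segment and fail to visibly recruit overexpressed YneA, yet full-length spots look normal. Saturation is only a guess, and an awkward one for so weak a signal, so do not rely on shorter incubation.

SidA may or may not follow suit. Image it in each mutant, then repeat the two-hybrid with just its localizing segment, if a stable one exists. Classify lost recruitment plus reduced segment binding as impaired recruitment, and send mutants that still recruit SidA for activation or tolerance tests.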